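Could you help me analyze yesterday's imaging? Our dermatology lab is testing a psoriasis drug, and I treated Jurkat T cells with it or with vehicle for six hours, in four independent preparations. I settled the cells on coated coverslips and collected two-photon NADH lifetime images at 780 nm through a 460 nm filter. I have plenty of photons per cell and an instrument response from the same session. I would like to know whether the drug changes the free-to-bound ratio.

Fit each cell's decay to a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the response you recorded, and take the fast term as free NADH and the slow term as bound. Your existing images are suitable for this.

That reading becomes unsafe when cells are packed with keratin, as epidermal cells are. Keratin shines in the same channel with a lifetime around 1.5 ns and can pose as bound cofactor, particularly at 780 nm and beyond. One then excites at 720–750 nm and checks the assignment with a wavelength series and keratin controls. Jurkat cells are lymphoid and lack that keratin network, so you can skip those extra experiments.

Look for patternless residuals, a fast lifetime near 0.4 ns, and a slow one of a few nanoseconds. Then calculate a₁/a₂ and τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) per cell. Compare drug with vehicle using your four preparations as the replicates. A higher ratio supports a shift toward free NADH, bearing in mind that, as always, the measurement includes NADPH.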